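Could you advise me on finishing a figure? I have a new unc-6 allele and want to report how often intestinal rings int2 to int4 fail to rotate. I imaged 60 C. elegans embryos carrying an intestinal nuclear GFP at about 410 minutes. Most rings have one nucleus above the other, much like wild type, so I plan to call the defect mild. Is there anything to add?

Image membranes before calling it mild. Nuclei can sit dorsal and ventral in unrotated rings, disguising almost complete failure. Cross in intestinal and general membrane reporters of different colours, and reslice each ring transversely at 395–440 minutes alongside wild type. Draw the midline from the ventral neurons to the hypodermis between the dorsal muscles. Count rotation only when both cell boundaries have moved the same way round, leaving one cell dorsal and one ventral. Boundaries near the midlines mean failure. Also track cells from before rotation, about every eight minutes, because int2 can turn backwards.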